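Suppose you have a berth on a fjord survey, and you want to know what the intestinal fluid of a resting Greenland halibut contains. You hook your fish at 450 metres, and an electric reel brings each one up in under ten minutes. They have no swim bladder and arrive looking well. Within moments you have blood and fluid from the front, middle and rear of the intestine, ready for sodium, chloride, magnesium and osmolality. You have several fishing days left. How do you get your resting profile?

Keep most of your remaining fish alive, and let them recover in aerated seawater at bottom temperature. Those animals supply your resting estimate.

Why isn't fast dissection enough? Hauling a fish upward probably forces seawater into its gut, with or without a swim bladder. Anterior sodium, chloride and osmolality rise, and magnesium is diluted. The rear is less affected, so you see salt declining along the intestine and credit absorption for a slope that capture could have made.

Plan on holding fish for roughly ten days to several weeks. The minimum is unknown, so stagger your sampling and look for a plateau. Leave them unfed and unhandled for at least the last four days. Then take blood, euthanise, and collect each segment, processing everything as you did at sea. Your deck samples become the capture-affected comparison.

Now check each fish against itself. Resting gut fluid should nearly match plasma in osmolality, and an anterior excess around 100 mOsm/kg, with high sodium and low magnesium, suggests intrusion. Remember, though, that your tanks are at surface pressure, so a real depth effect remains possible.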